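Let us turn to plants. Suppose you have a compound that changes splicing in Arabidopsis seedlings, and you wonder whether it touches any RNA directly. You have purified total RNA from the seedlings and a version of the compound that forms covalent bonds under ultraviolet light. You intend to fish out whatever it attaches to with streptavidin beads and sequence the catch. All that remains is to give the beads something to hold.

Timing matters here. Build desthiobiotin in beforehand, and its weak RNA contacts, or its linker's, can be crosslinked too. Your target may disappear into that crowd even though free compound competes with its capture. So carry only a little alkyne through irradiation, precipitate the RNA, and click desthiobiotin azide on afterwards. You pay with roughly half your material, but you gain contrast. Then measure enrichment against the same photoreactive alkyne scaffold minus the compound. The evidence comes from one bacterial riboswitch, so verify by RT-qPCR that this control captures almost no plant RNA.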